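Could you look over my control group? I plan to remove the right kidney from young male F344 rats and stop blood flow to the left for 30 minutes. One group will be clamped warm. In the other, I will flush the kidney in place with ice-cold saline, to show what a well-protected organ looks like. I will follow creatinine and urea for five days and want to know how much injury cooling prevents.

Cold saline is the customary protected control, but at 30 minutes it leaves rat kidneys with worse, longer-lasting injury than clamping alone. The extra vessel surgery may contribute. Flush with histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C, which gives a smaller early urea rise than saline, though it may not beat leaving the kidney unflushed. Results differ between labs, so check yours by adding rats with the same vessel incision, repair and ischemia time but no flush. Run saline alongside both, and base any claim of protection on that comparison.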